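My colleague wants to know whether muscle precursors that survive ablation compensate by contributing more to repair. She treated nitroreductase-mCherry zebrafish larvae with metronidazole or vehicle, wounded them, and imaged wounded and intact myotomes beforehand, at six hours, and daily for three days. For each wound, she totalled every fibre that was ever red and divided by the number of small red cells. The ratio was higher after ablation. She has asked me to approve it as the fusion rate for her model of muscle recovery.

The ratio is not ready for the model, mainly because of its numerator. In ablated larvae, wounding can rapidly turn existing fibres red, probably because they take up mCherry released by dying cells. These fibres need not have fused with a precursor at any time. Dividing even a few of them by a small number of survivors could create the appearance of compensation. Her controls cannot correct for this, since the effect requires both ablation and injury.

She can redo the analysis with her existing stacks.

1. Confirm that imaging settings were constant, then match individual fibres in 3D across time in treated and vehicle larvae, including the intact myotomes.
2. Set aside fibres that were red before wounding, because their label predates repair.
3. Exclude fibres that became red within hours, only at ablated wounds, and subsequently faded. Record these as probable uptake.
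4. Retain fibres that gained lasting label from about one to two days. Take the exact window from vehicle wounds of similar size, since larger wounds heal more slowly.
5. Rebuild the denominator from intact mononucleate precursors. Fast-moving cells packed with red debris are phagocytes and must be left out. Report the excluded cells and fibres.
6. Resolve doubtful patterns in further larvae by imaging about every ten minutes. Real fusion shows an identifiable cell merging with a fibre as its label spreads inside.
7. Check survival against vehicle larvae with an independent reporter, because precursors that the transgene misses can survive unlabelled.

She can then recalculate newly labelled fibres per labelled survivor. Successful ablation should greatly reduce the new fibres at two days, even if small wounds appear healed. Uptake has not been shown directly and the size of its effect is unknown, so she should present the ratio with and without the transient fibres. Only the corrected ratio can support a claim of compensation.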